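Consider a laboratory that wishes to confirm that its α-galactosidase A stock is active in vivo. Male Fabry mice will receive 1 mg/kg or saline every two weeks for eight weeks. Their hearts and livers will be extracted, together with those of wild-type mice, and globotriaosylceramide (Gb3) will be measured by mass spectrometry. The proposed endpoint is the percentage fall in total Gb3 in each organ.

The proposed endpoint is appropriate. A total can mislead when a substantial part of it does not respond to treatment. This happens in the kidney of male Fabry mice, where Gb3 bearing one or two extra hydroxyls is essentially unchanged by such a regimen, and about half the total remains. The organs here, however, are heart and liver. In these mice they have no detectable hydroxylated Gb3, so dividing the signal into hydroxylation classes would add nothing.

Quantify the Gb3 species against an internal standard, normalize to protein, and add them to obtain one total per organ for each mouse. Calculate the percentage fall as 100 × (1 − treated mean / saline mean), and report it with its uncertainty. Show the wild-type values to mark the normal level.

Both organs clear almost completely at 1 mg/kg, so a large remainder would be a reason to examine the stock, the dose and its delivery. For this check, judge the enzyme on total Gb3 as planned.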